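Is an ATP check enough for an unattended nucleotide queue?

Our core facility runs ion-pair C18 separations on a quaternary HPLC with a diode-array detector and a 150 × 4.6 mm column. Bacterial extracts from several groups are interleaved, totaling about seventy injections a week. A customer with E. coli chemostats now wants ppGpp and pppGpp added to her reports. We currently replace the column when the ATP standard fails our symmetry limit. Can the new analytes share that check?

They cannot, since ATP can pass while ppGpp has separated into a narrow peak and a low, easily missed hump. This may take only 30–50 injections, less than your weekly load. Retained divalent metals binding the phosphates are the likely explanation, although that is inferred from EDTA reversing the problem.

Check that the column is rated for pH 8, then program this block about every 20–25 injections, counting everyone's samples:

1. Pump 20 mL of 5% acetonitrile.
2. Pump 20–30 mL of 50 mM EDTA, pH 8.0.
3. Follow immediately with 30 mL of 5% acetonitrile, so that EDTA cannot precipitate in strong solvent.
4. Run your organic wash, then ion-pair buffer until retention settles.

Track the area, width and symmetry of a ppGpp standard every tenth injection, and wash sooner if they drift.

Before accepting the job, spike her extracts at realistic concentrations. A clean C18 column can still miss basal ppGpp and show no pppGpp. In that case, offer those two by strong anion exchange and leave the other nucleotides in your present queue.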